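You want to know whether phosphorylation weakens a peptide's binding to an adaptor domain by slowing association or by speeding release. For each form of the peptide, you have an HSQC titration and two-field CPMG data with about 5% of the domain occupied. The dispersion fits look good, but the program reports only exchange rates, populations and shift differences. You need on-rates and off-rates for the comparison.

Check the populations before converting anything. Look at the last titration spectra for binding-site peaks that are weaker than residual free-bound exchange can explain. These suggest interconverting bound conformations and a high bound R2. Software that ties the two states' R2 values together responds by underestimating the bound fraction. Kd can then be an order of magnitude too large, distorting kon, although the curves and shifts look right.

To correct this, obtain each peptide's Kd from fast-exchanging titration peaks or lineshape analysis under matching conditions. Hold the bound fraction at pB = [S − √(S² − 4PL)]/(2P), with total domain P, total peptide L and S = P + L + Kd. Refit with the Bloch-McConnell equations, floating free and bound R2 per residue and field, one |Δω| per residue and one kex per peptide. Then use koff = (1 − pB)kex and kon = koff/Kd.

The size of the bias is known from little evidence and may differ between your peptides. Tabulate the rates from both fits, and attribute the effect of phosphorylation to association or release only if both agree.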